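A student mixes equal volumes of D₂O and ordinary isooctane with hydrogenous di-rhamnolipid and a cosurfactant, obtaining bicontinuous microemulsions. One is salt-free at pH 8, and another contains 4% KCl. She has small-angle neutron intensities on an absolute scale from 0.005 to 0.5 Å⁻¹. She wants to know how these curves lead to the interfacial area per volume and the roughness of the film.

Neutrons scatter from variations in scattering length density. A sharp oil–water step of height Δρ gives a tail Kq⁻⁴, with K = 2πΔρ²(S/V). Gaussian blurring of width t multiplies this by exp(−q²t²).

That derivation assumes two levels. Hydrated sugar headgroups probably form a third, and a thin layer scatters as q⁻². This extra signal offsets the damping, so even a convincing fit can return t too small and S/V too large. The analysis must therefore test its own assumption.

1. Fit the peak separately with the Teubner–Strey model for period d and correlation length ξ. These are the firmest results, although multiple scattering can lower ξ.

2. Constrain the incoherent background independently, since a floating one can swallow the excess. Subtract it and fit K and t provisionally.

3. The model implies q⁴exp(q²t²)I = K, so plot this against q and look for a plateau. A shoulder that survives plausible changes in background and t means the model fails. Do not trim it away. Salt-free, deprotonated di-rhamnolipid may have no valid region at all.

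4. For two phases, Q = ∫q²I dq = 2π²Δρ²φ(1−φ), where φ is the oil fraction of oil plus water. Eliminating Δρ gives S/V = πφ(1−φ)K/Q. Treat Q identically in both samples. Agreement with K/(2πΔρ²) cannot exclude the bias, because both share K.

5. Bicontinuous geometry links area to domain size, so a = (d/2)(S/V)/[φ(1−φ)] should be about 6–7. A value near 10 suggests an area roughly half again too large.

6. With a plateau, report S/V and t as apparent, without calling the interface sharp. Otherwise withhold both and report d and ξ, optionally with the model-dependent estimate S/V ≈ 14φ(1−φ)/d. The salted sample has its own area and cannot stand in for the other.

The headgroup explanation remains untested, and contrast variation is the way to examine it.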